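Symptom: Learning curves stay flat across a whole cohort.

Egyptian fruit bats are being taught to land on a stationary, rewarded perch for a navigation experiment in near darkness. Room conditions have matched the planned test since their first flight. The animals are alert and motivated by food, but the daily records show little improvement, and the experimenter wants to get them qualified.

The telling detail is that these bats have never seen the room well lit. This species probably learns locations visually, then uses memory when light is scarce.

Train at about 28 lx until each animal manages 80% success on two consecutive days. Then lower the light to test level, keep the layout identical, and have it earn that score again before testing.

Evidence is sparse, so verify improvement bat by bat. If learning without vision is itself your subject, this fix would defeat the purpose.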